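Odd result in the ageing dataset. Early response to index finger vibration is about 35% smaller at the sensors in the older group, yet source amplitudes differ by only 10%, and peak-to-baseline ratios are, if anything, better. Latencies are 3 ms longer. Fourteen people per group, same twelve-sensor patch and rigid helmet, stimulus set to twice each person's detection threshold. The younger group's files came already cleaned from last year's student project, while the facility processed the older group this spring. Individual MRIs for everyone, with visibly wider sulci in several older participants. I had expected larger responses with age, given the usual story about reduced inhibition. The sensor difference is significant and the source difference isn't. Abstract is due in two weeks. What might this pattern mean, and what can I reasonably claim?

I'd suspect the processing first, because it is completely confounded with age. For now, you can't attribute the amplitude difference to ageing.

1. The facility may have applied homogeneous field correction or a similar projection. On a twelve-sensor patch, that removes considerable signal along with the noise, while a source model that accounts for it restores much of the amplitude. That would also explain the better peak-to-baseline ratios, since the noise can fall further than the signal.
2. The older cortex may be further from the sensors, through atrophy or helmet fit. Source modelling would compensate for this too, but distance alone wouldn't improve the ratios. Measure each person's source-to-sensor distance and include it as a covariate.
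3. Stimulation may differ, since thresholds rise with age. Compare the actual vibration amplitudes.

Ask for the raw files and both scripts today, and rerun everyone identically with matched trial counts. Try it with and without the correction, and keep it for both groups if the ratios improve and the sources stay plausible, even if sensor amplitudes fall. If the younger raw files are gone, put the older data through the student's pipeline. A shrinking gap implicates processing. The 3 ms delay is plausible for ageing, but check filters and trigger corrections first.

If you can't reprocess in time, report no detectable source amplitude difference, with its confidence interval and the processing caveat. Fourteen per group can't establish equivalence, and one significant result beside a nonsignificant one doesn't show that they differ. Leave inhibition out, as paired stimulation would test it better.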